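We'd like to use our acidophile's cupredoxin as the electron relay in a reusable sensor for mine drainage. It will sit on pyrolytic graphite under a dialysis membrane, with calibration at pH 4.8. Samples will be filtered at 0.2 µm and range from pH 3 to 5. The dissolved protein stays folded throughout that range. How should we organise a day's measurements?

Fouling by silt is the familiar problem with drainage, but your filtration removes it.

What concerns me is that one immobilised layer must enter acid repeatedly and come back unchanged. Tolerance in solution doesn't guarantee that, probably because contact with a solid can deform a protein under conditions it otherwise withstands.

On graphite, this cupredoxin's wave nearly disappears at pH 3.5 and stays lost at 4.8. One acidic sample would therefore make every later sample read falsely low.

Treat acid exposure as potentially one-way, and establish the sensor's range first. Record a fresh film at 4.8, expose it to a slightly lower pH, and return it. Divide its final baseline-subtracted peak area by the initial area, and compare with a film given identical swaps at 4.8. Work downwards in small steps, with a new film each time. Then buffer samples and standards to one pH within the range that recovers fully, recheck the wave between samples, and replace any film that fails.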